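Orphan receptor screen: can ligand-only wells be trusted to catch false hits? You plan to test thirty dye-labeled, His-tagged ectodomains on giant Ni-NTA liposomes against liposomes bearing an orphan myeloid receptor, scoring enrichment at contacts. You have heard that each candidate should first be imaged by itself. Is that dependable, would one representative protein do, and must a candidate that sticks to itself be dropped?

Without these wells, a candidate can score as a hit while ignoring the receptor. Class I peptide-MHC and PD-L1 both accumulate between liposomes unaided. CD2, CD80, CD47 and several others show no clear sign of it, so no representative can stand in for the panel.

The check directly reveals self-binding for the preparation and loading you image. Its verdict may not carry over to another anchor, a thinner coat or unlabeled protein, so repeat it after such changes.

Image every candidate alone at screening density with a lipid dye. Include CD58 alone as a negative control and CD2 liposomes mixed with CD58 liposomes as a positive. Calculate contact intensity over the sum of the two free-membrane intensities, for which overlap gives 1. Flag candidates exceeding both CD58 alone and the lipid dye.

Screen unflagged candidates normally. Flagged ones may still be real partners, so mark the receptor liposomes separately and score only candidate-receptor contacts. Advance a flagged candidate when that enrichment clearly exceeds its enrichment against receptor-free liposomes.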